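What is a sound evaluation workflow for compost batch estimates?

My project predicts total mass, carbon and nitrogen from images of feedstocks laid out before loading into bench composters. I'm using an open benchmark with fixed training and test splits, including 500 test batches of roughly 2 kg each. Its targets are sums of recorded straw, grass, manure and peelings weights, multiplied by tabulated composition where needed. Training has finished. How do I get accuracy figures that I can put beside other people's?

Best answer: Begin by establishing whether those targets describe batches that could exist. One mistyped feedstock weight spoils every quantity it contributes to, and ordinary scoring blames your model.

The arithmetic is unforgiving. If k of n targets are too high by a large amount E, mean absolute error (MAE) gains about kE/n, while the residual standard deviation s becomes about sqrt(s² + kE²/n). Suppose s is 100 g and just one of your 500 batches is overstated by 20 kg. MAE gains about 40 g, and the standard deviation reaches about 900 g.

Do the first three steps without consulting predictions.

1. List quartiles, standard deviation, minimum and maximum for each target in each split. Flag physical impossibilities. A long tail alone is normal.
2. Compare every feedstock weight with its usual amount, and confirm that the parts match the batch total. A sensible total can coexist with a corrupt manure entry that inflates nitrogen.
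3. View the flagged images. Change a weight only with independent support, such as an unmistakable decimal slip, and rebuild mass, carbon and nitrogen. Preserve batches that really were big, omit irreparable ones from the corrected copy, and record everything.
4. Evaluate the same predictions on both copies. With d = predicted − reference, MAE is mean(|d|), percentage error is 100 × MAE / mean(reference), and Bland–Altman limits are mean(d) ± 1.96 × SD(d). Use each copy's own reference mean.
5. Publish both, stating how many records changed or were omitted. The original figures go beside other people's, and the corrected ones better describe accuracy.
6. Look for isolated points still controlling the Bland–Altman plots. If you have several models, investigate batches nearly all miss. These may contain unlisted material or just be hard, so a big residual never suffices for deletion.

Do this before weeding out poor test images, which is likely to gain less. How much your scores move depends on the mistakes present, and the paired results will tell you. If your split proves clean, score it once.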